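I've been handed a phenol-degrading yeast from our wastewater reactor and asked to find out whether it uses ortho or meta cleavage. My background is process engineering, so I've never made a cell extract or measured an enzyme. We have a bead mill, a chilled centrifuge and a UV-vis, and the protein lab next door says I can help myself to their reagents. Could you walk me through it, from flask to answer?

Expect ortho cleavage, which is the usual route in yeasts. You'll test it by giving cell extract catechol and watching for the ortho product at 260 nm or the yellow meta product at 375 nm.

1. Grow 200 mL in mineral medium with about 500 mg/L phenol as the carbon source, shaking at 28 to 30°C. Harvest while some phenol remains, since it induces the enzymes. Grow a glucose culture for comparison.
2. Spin at 4,000 g for 10 minutes at 4°C. Wash twice in cold 50 mM phosphate buffer, pH 7.5, without EDTA, and resuspend in 2 mL. Skip any protease inhibitor cocktail from next door, since even Roche cOmplete EDTA-free can almost abolish a yeast ortho enzyme's activity. Yours may not be sensitive, but compare extracts made with and without it before relying on one.
3. Add an equal volume of 0.5 mm glass beads. Mill for six 30 second bursts, with a minute on ice between them, because heat kills the enzymes.
4. Spin at 15,000 g for 20 minutes at 4°C. The liquid is your extract. Keep it on ice and use it that day, as freezing or overnight storage can cost activity.
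5. Make fresh 10 mM catechol in water. Wear gloves and eye protection, and weigh phenol and catechol in a fume hood.
6. Mix 960 µL of room temperature buffer and 20 µL of extract in a quartz cuvette, since ordinary plastic blocks UV. Zero, mix in 20 µL of catechol, and record 260 nm for five minutes. Repeat with a fresh mixture at 375 nm.
7. Run controls with no extract, no catechol and boiled extract, then confirm with two more cultures.

A steady rise at 260 nm above the controls, without yellowing, means ortho. A rise at 375 nm with yellowing means meta. The glucose culture should show much less activity.

If neither rises, check under a microscope that the cells broke, and mill longer or add more extract. Meta enzymes are easily inactivated in air, so also add catechol to washed whole cells and look for yellow. If the 260 nm trace is noisy, use less extract, as it absorbs strongly there.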